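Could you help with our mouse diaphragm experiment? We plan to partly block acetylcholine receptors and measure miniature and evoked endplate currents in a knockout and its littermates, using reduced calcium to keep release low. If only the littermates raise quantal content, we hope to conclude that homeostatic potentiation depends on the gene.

Add recordings at the normal physiological calcium for your preparation. In fly larvae, a complete block at 0.3–0.5 mM can disappear at 1.5 mM, because potentiation is induced but its expression is calcium-sensitive. That does not establish the same behavior in mice, but it warrants checking.

Hold magnesium and recording method constant. Calculate quantal content as mean evoked divided by mean miniature current, and compare antagonist with no antagonist within each genotype and bath. Claim a requirement, stating the calcium range, only if knockouts fail in both baths while littermates compensate.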